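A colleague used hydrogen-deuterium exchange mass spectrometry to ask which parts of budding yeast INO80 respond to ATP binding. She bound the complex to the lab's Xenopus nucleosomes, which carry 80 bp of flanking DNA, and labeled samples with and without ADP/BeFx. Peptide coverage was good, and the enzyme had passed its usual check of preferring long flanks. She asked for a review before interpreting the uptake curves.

The labeling design is sound, but it needs repeating on nucleosomes made from yeast H2A, H2B and H3. Xenopus H4 can stay, since it alters rates by twofold at most.

Yeast INO80 moves frog nucleosomes roughly 45 times more slowly than its own, and on them it probably lingers in a ground state. The lobe closure and extra DNA unwrapping that ADP/BeFx induces on yeast nucleosomes are hidden, so flat difference curves could simply reflect the substrate. Her flank check offers no protection, because the enzyme prefers long flanks with either histone source.

Before using more instrument time, she should assemble both substrates on identical DNA and follow sliding at 10°C with 40 nM enzyme and 10 nM nucleosomes. Fitting the fraction remodeled to y = p + (y0 − p)exp(−kt), with start y0 and plateau p, gives the rate constants k to compare. She should then label the yeast substrate with and without the analog. Any absence of change in her present data applies to Xenopus nucleosomes only.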